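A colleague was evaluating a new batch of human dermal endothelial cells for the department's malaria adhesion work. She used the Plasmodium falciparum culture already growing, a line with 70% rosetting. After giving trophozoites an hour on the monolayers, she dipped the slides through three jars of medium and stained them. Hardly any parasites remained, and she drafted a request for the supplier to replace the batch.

This result cannot condemn the batch. Rosette partners probably kept infected cells from touching it, and dipping can dislodge any that attached. Magnetic purification would merely exchange rosettes for aggregates of infected cells.

She should let the parasites settle before they become sticky. Each well of an eight-well slide, over 70% confluent, should receive 500 µL of unpurified, synchronized rings at 5% parasitemia and 1% hematocrit in endothelial medium lacking heparin. These mature into pigmented trophozoites overnight at 37°C in 5% CO₂.

Because their grip is weak, she should then remove the chambers and invert the slide on supports in warm, bicarbonate-free RPMI, pH 7.2. Loose cells drop away over 30 minutes. After an hour in 2% glutaraldehyde and Giemsa staining, she can calculate cells per mm² across ten or more predetermined fields.

Success varies among laboratories, and dermal cells may behave differently from brain cells. She should check ring and trophozoite starts side by side, with binding and nonbinding nonrosetting lines washed identically, before contacting the supplier.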